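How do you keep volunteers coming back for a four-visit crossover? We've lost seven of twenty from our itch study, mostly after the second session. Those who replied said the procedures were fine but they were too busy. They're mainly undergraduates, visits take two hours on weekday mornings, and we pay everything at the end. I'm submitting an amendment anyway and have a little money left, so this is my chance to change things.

I'd change the scheduling first. Your volunteers say they're busy, and weekday mornings compete with lectures, so extra money alone probably won't fix it.

I would put these in the amendment:

- Offer late afternoon, evening and weekend slots, keeping each person's time consistent because itch varies through the day.
- Book all four visits at enrolment, avoiding exams and holidays, with generous rescheduling windows that respect your washout.
- Pay after each visit, with a modest completion bonus. You could give 20% of the total per visit and 20% for finishing, subject to ethics approval.
- Send texts two days before and on the day, with an easy way to rebook.
- Recruit staff and postgraduates too, as their hours are often more flexible.
- Shorten visits where possible by moving paperwork online and setting up before arrival.

Spend the spare money on staffing those slots and replacing dropouts before raising the fee. At your current 35% loss, you'd need about 31 starters for 20 completers, so request a higher recruitment ceiling now. Word visit times and intervals as ranges to save yourself another amendment.

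Also ask permission to invite back those who left because of timing, if the protocol tolerates the gap. Most need only two more visits, and their completed sessions may still contribute to a mixed model analysis.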